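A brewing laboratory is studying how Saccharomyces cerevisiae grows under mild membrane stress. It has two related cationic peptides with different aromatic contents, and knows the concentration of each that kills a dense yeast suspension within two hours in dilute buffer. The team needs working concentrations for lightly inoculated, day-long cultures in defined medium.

Let B be the buffer killing concentration. Moving into medium multiplies the requirement by a salt penalty, S. Having fewer cells, longer exposure and an easier endpoint divides it by a factor, A. As rough bookkeeping, the concentration suppressing metabolism by 90% is IC90 ≈ B × S/A.

A blanket tenfold increase assumes that S/A is shared, but S belongs to the individual peptide. For a tolerant one, often the more hydrophobic and aromatic, S may roughly equal A. Its IC90 then lies near B, and its sublethal dose lies below B. For a sensitive relative, S/A can reach tens, reversing the ranking.

Retained killing in saline indicates which case applies. Because that does not give you A, measure IC90 directly by XTT reduction, with twofold dilutions from 0.4 to 100 μM in the final medium, at the final density and duration. Start each peptide between IC90/4 and IC90/2.

This reasoning draws on limited Candida evidence. Check it in brewing yeast with a parallel dilution plate, looking for substantial but reduced growth and mostly intact membranes.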